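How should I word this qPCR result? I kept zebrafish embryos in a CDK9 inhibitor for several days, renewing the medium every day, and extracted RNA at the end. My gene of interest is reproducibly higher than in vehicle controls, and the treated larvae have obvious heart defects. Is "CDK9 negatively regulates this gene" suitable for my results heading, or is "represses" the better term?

Neither is supported yet. For now, write "Expression increases after prolonged inhibitor exposure", and explain that kinase activity may have recovered and the increase may be compensatory.

In larvae given fresh flavopiridol daily, phosphorylation of polymerase II at Ser2 can drop and then be normal again by 96 hours post fertilisation. Cdk9 protein can rise, and gata4 can go down first and up later. Heart defects can persist regardless. The evidence is narrow, so establish the timing for your own compound.

The most useful addition is a harvest within the first few hours. Take RNA and protein then, at intervals, and at your endpoint, always with vehicle siblings. Blot for phospho-Ser2, Cdk9, a loading control and ideally total polymerase II. Divide normalised treated phospho-Ser2 by the matching control, and judge your gene's direction at the first time this is clearly under one.

Don't settle for an endpoint blot. In human cancer cells on other CDK inhibitors, MCL1 mRNA can fall and recover within a day while phospho-Ser2 remains low. Finally, check the direction genetically, measuring how much Cdk9 protein you actually remove.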